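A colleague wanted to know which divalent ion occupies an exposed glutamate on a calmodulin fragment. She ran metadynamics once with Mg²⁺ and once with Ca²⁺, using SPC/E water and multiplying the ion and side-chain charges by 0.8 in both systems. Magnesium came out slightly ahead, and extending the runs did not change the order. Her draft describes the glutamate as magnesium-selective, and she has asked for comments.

The detail that matters is the 0.8 appearing in both systems. Calcium seems to retain more of its charge than magnesium when coordinated by oxygen, so a factor that suits Mg²⁺ can leave Ca²⁺ underbound. At one carboxylate, this can hand magnesium a spurious lead of roughly 3 kJ/mol, which longer sampling will never remove.

Before keeping that claim, she should simulate each ion with acetate, starting from 0.80 for Mg²⁺ and 0.85 for Ca²⁺. Each factor applies to the carboxylate partner as well, and each box must stay neutral. She should convert the results to standard binding free energies and adjust any factor that misses the experimental range. She can then rerun the fragment and report its selectivity next to acetate's. The glutamate deserves to be called selective only if it clearly exceeds that baseline.

Support for 0.85 is limited to an acetate fit, without validation against protein affinities. If the remaining gap is only 1 or 2 kJ/mol, the draft should call it unresolved.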